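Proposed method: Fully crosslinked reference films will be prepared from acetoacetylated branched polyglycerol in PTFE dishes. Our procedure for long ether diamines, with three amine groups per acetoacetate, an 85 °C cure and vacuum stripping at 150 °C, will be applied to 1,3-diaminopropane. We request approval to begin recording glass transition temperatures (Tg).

Reviewer's comment: This assumes that oversupply is harmless, but an oversupplied ingredient can open a losing pathway. In bacterial mating, for instance, extra DNA donors can reduce the harvest of edited cells by killing recipients through repeated contact. Your spare diamine is comparably costly, and will give a reference Tg that is too low.

Long diamines plateau, but diaminopropane tethered at one end probably bites back on its enamine, forming a non-crosslinking, six-membered aminal that stripping leaves behind. Tg turns downward beyond roughly 1.2 amines per acetoacetate, even though nitrogen content looks correct. Before approval, change the feed to 1.0–1.2, locate the maximum with closely spaced feeds up to 2.5, and verify crosslinking by swelling.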